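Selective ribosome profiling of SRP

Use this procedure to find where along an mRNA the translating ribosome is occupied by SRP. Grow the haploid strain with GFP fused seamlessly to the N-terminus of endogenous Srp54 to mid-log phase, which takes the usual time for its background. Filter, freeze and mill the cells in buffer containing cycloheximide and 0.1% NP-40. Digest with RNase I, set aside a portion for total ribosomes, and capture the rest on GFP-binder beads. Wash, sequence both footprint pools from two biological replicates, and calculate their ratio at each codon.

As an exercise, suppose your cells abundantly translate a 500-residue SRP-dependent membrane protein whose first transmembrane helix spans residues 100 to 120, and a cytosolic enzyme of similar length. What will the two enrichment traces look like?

The GFP adjoins the Srp54 N domain, which contacts the ribosome, so it might impair binding. However, yeast with defective SRP grow very slowly, and this strain grows normally with its only copy tagged, so the fusion is working adequately.

Expect the membrane protein's trace to stay near baseline early, then climb steeply around codons 140 to 160, as the helix clears a tunnel holding roughly 30 to 40 residues. Enrichment should persist for some distance and decline as SRP hands ribosomes to the translocon. The cytosolic enzyme's trace should remain low and flat throughout, despite abundant total footprints, because the ratio corrects for translation level.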